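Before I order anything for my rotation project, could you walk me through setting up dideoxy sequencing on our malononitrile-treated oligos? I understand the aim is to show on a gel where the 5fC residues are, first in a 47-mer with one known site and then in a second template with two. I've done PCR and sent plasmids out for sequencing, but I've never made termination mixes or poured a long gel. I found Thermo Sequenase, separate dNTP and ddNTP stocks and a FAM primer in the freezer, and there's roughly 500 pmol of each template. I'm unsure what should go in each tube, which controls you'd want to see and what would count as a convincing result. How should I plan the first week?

Spend the week getting a clean ladder from untreated 47-mer, then compare it with treated material. Thermo Sequenase inserts both A and G opposite labelled 5fC, so look for a new ddA band, with some ddG signal remaining.

1. On Monday, check that the primer binds upstream of the site, ideally leaving five or more bases. Find untreated oligo, gel reagents and a FAM scanner, and order a plain C version of the template.
2. On Tuesday, make four 10 µL reactions, each containing supplied buffer, 1 pmol primer, 2 pmol template, 100 µM each dNTP, 5 µM of one ddNTP and about 2 units of enzyme. Heat at 95 °C for two minutes, anneal, then extend at 60 °C for 20 minutes.
3. On Wednesday, pour a 15% urea gel with someone experienced, since acrylamide is neurotoxic. Pre-run for 30 minutes, and heat samples in an equal volume of formamide/EDTA. Keep tracking dyes in a spare lane, as they can obscure bands.
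4. On Thursday, lower the ddNTP if ladders fade early, or raise it if nearly everything is full length.
5. On Friday, compare treated and untreated templates, including primer-only and no-ddNTP lanes. Extend for two hours, since the adduct is copied slowly.

A convincing result is a reproducible new ddA band at that site alone, absent from treated plain C template. A band in every lane means stalling. At pH 7.0 this follows A insertion, so try 37.5 µM dATP, 150 µM dGTP and 75 µM of the others, scaling each ddNTP to match. Your alkaline buffer may need a different ratio, and favouring G weakens your ddA band, so check that it stays visible. Then tackle the two-site template.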